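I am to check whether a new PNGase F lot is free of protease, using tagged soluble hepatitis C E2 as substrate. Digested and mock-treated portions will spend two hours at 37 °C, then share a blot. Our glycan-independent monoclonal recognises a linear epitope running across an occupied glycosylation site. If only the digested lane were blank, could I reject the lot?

E2 might simply be unstable when warm, but the mock incubation covers that. What bothers me is judging survival through one small feature that the treatment touches. A test built around one variant scores others as absent. The standard DNA markers for livestock-associated Staphylococcus aureus CC398 miss a separate Chinese animal lineage in just this way.

My unfamiliar variant would be E2 with aspartate replacing each glycosylated asparagine, which is the enzyme's normal product. I could condemn a clean lot for working properly.

So no. PNGase F can blank an antibody whose epitope spans such a site, probably through the added charge, even if sugar is dispensable and the asparagine isn't a key contact. I don't know whether ours is susceptible. I'll add an EndoH lane, which retains the asparagine and may still react, and probe a duplicate blot for the tag. An undiminished tag band near 35 kDa would mean that E2 survived and the monoclonal stopped recognising it.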